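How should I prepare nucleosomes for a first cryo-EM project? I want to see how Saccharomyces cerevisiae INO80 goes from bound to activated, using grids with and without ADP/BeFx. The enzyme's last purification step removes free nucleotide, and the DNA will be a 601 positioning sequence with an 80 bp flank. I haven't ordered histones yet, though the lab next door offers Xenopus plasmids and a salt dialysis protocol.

People usually fret about stray ATP in the nucleotide-free sample, but your last purification step covers that.

Think instead about borrowing a binding partner from an unrelated organism because it happens to be the standard. An enzyme's partner can help determine which conformations it occupies. A substitute may be bound and acted on while probably leaving most molecules in their ground state, so a working assay tells you little about whether the activated state will be visible.

Your neighbour's histones would be that substitute. With an 80 bp flank at 10°C, yeast INO80 slides Xenopus nucleosomes roughly 45-fold more slowly than yeast ones. On Xenopus nucleosomes, the maps with and without analog look alike, so you would miss the transition you came for. A flank-length control wouldn't warn you, since that regulation is normal on both.

Match the histones to the enzyme by ordering yeast H2A, H2B and H3. Borrow only the Xenopus H4 plasmid, because yeast H4 is hard to make in quantity and this substitution changes rates by twofold at most.

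Before freezing, compare your nucleosomes with a little all-Xenopus material on the same DNA, using 40 nM enzyme and 10 nM nucleosomes. Work at 10°C, as the yeast substrate is nearly finished within 15 seconds at 30°C. Then collect both datasets on the yeast substrate, looking for lobe closure, extra DNA unwrapping and weaker Arp8 module density with the analog.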